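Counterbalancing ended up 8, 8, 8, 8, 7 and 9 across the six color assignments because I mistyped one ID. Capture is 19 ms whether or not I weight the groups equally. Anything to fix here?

No, there's nothing to fix. One person in a different color assignment out of 48 is a trivial imbalance, and getting 19 ms both ways shows that it isn't driving your estimate. Keep everyone, and use the analysis you planned.

Just confirm that the mistyped ID didn't duplicate someone else's, and that your script scores that person by the colors they actually saw. In the methods, you could write, "Color assignment was counterbalanced across participants (7 to 9 per assignment, owing to one ID entry error). Weighting the assignments equally gave the same 19 ms capture effect."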